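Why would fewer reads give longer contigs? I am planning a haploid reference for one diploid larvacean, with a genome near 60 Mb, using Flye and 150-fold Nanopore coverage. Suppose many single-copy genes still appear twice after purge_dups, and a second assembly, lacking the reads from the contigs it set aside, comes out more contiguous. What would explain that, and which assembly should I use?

With such data, dropping reads from haplotigs (redundant allelic contigs) and reassembling typically improves contiguity early on. Purging alone rebuilds nothing. The cause is unsettled: the graph may have fewer forks, or real repeats may be disappearing.

Keep flagging, removing reads and assembling afresh until nothing is flagged. Select whichever round best combines contiguity with few duplicated BUSCO genes and preserved completeness. Map all reads back, and retreat to an earlier round if you find unspanned joins or newly doubled depth. This hasn't been tested against re-purging and joining, so keep your selection only if it beats the re-purged first draft before joining.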